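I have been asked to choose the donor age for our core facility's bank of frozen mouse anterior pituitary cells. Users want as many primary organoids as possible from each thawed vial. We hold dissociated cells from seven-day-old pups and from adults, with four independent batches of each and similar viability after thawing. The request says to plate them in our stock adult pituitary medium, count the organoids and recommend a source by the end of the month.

If I use only the stock medium, I could wrongly call this a tie. Its rich mixture suits adults but restrains fresh neonatal cells. Perhaps they already make enough of some factors themselves, although that is unproven.

So I need a lean version alongside it: our supplemented serum-free base plus the usual amounts of RSPO1, EGF, SB202190 and cholera toxin. The three FGFs, SHH, IGF-1, noggin, A83-01 and nicotinamide stay out. Every batch goes into both media, at 10,000 viable cells per dome, with identical feeding and counting days.

I will base my choice on the lean cultures, provided pup yield climbs and adult yield stays put. Support for this recipe is narrow, and I cannot assume that thawed cells respond like fresh ones. I will fit age, medium and their interaction, with batch as a random effect. If the pattern is missing, I will drop factors individually and retest the required set at both ages.

I also want SOX2 fractions at thawing, to calculate yield per stem cell, and staining to confirm SOX2-positive, hormone-negative organoids. My recommendation must name the medium along with the age.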